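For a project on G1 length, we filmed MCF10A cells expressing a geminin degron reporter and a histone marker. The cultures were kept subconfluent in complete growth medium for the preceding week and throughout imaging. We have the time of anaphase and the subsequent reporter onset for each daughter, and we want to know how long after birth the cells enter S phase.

Fluorescence begins accumulating at t0, when APC/C-Cdh1 turns off. If detectable replication starts an interval d later, then G1 length equals t0 + d − anaphase time.

That interval matters in the first cycle after mitogen starvation, when it appears to be about an hour. These cultures, however, had complete medium throughout, and every measured cell was born during the movie. In such cycling cells, reporter onset and replication roughly coincide, making d approximately zero.

The expression reduces to the usual t0 − anaphase time. Calculate it for each daughter and report the distribution without an offset.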